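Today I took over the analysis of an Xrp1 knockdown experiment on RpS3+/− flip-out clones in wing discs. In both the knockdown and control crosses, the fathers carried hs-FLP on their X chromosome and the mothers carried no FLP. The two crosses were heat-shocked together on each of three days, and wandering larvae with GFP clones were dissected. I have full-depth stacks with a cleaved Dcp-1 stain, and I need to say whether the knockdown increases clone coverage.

My first thought is whether the groups could contain different proportions of males. Minute cells cover substantially less of the pouch in males, even though border apoptosis does not detectably differ, and that gap survives Xrp1 knockdown. When both sexes contribute discs, a surplus of females in one group can pass for rescue.

Here, though, the only FLP is on the father's X, which goes to his daughters. Sons cannot make clones, so every larva picked for its GFP clones is female. Both groups already consist of one sex, and there is nothing to split or repeat. I can do the ordinary comparison.

1. I will hide the genotype labels and outline the pouch and the GFP clones by the same rules in every stack.
2. I will divide total clone area within the pouch by pouch area to get the coverage of each disc. If both discs of a larva were imaged, I will average them.
3. I will plot knockdown beside control for each of the three days, since baseline coverage varies between heat shocks.
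4. I will fit coverage against genotype with day as a blocking factor, and report the difference with its confidence interval.
5. I will use the whole stack, including the basal sections, to score the fraction of loser cells positive for Dcp-1 within about 8 µm of winners. I will score the clone centres separately.
6. I will set the two results side by side. Higher coverage with less border death would support relief from competition, whereas higher coverage alone would suggest better growth. Border death could also fall without coverage rising.

If the knockdown discs have higher coverage than their same-day controls, I can take that at face value as an effect of the knockdown. The methods section will give the cross and state that the animals were female.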